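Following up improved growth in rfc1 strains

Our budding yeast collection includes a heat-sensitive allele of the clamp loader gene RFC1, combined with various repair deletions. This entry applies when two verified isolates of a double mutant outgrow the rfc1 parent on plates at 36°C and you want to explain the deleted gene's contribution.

1. Culture the scored isolates, parent and wild type at 25°C. Include both isolates, because each may have independently selected a suppressor that restores Rfc1.
2. Shift to 36°C until the parent's Rfc1 is depleted, so that recovery is visible. If it never falls, rely on genetic tests.
3. Immunoblot with a loading control, since growth cannot distinguish regaining Rfc1 from coping without it.
4. If Rfc1 is restored, record that and make no pathway claim, because the original shortage has eased.
5. Backcross and complement either way, since blots cannot establish cause.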